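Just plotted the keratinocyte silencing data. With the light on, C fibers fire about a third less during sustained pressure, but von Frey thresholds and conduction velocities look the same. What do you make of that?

It looks as though keratinocytes contribute to C fiber firing during pressure, but whether they also affect threshold is still open. Neighboring von Frey hairs differ about twofold, so even a 50% rise can hide between them. Conduction velocity reflects the axon, so it shouldn't change.

Before settling on that, I'd check three things:

1. Rule out light itself, especially warming. Run the same illumination in opsin-negative littermates and measure skin temperature. If their firing also falls, reduce the power. This is the most informative control if you haven't done it.
2. Check trial order, because C fibers fatigue. If light always came second, counterbalance it, leave about two minutes between presses, and look for recovery in the dark.
3. Inspect a few raw traces for light artifacts or burst spikes missed by the sorter, and re-sort if needed.

If those hold, see whether fewer fibers respond to your weakest press in the light, which would hint at a higher threshold. To test it, measure force at the first spike on identical feedback-controlled ramps (start with 0 to 100 mN over 10 seconds), light on and off. Ramps may show no change either, but call threshold preserved only if the confidence interval excludes a meaningful shift.

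Also plot the existing responses in half-second bins and compare onset with the hold at each force, paired by fiber and accounting for animal. A selective late loss supports a role in sustaining firing, while a proportional loss throughout fits either general amplification or a threshold shift. Silencing is probably incomplete, so a third may underestimate the keratinocyte contribution.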